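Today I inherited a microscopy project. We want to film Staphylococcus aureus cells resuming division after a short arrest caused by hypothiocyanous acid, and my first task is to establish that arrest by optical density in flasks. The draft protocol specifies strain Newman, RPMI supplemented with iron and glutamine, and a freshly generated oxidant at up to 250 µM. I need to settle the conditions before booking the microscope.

I should try LB before committing to RPMI. Having few thiols ought to make RPMI favorable, yet strain COL largely shrugs off 250 µM there, while 135–250 µM in LB buys a reversible arrest of an hour or two. Nobody has established why, and Newman could differ. I will match culture densities, dose both media at 250 µM from a single batch, and follow them against buffer controls for four hours. If only LB stalls, I will refine the dose there. Two unaffected curves would send me back to assay the oxidant.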